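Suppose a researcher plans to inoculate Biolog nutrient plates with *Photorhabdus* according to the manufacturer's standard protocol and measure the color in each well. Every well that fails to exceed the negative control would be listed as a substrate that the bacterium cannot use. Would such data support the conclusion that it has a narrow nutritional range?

They would not. Color requires respiration, and respiration requires both a usable substrate and a suitable fluid. Absent color therefore implicates the substrate only when the fluid is adequate. *Photorhabdus* respires poorly in standard IF-0a and does not use inorganic nitrogen here, so that premise fails, whether through inhibition or deficiency. Replication merely repeats the ambiguity.

To isolate the fluid's contribution, compare IF-0a with ammonium-free modified M9 at equal dye, cell density and supplements. Before scoring negatives, try the complete M9 recipe, starting with 0.05% Casamino Acids for carbon plates or 20 mM D-mannose for nitrogen plates.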